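If a peak hasn't moved, a chromatographer naturally assumes that the molecule hasn't changed. But consider an enzyme that adds neutral sugars and charged units in turn. On an anion exchanger, these pull short chains in opposite directions, and the product can emerge with the starting material. Any single readout can conceal changes that offset each other.

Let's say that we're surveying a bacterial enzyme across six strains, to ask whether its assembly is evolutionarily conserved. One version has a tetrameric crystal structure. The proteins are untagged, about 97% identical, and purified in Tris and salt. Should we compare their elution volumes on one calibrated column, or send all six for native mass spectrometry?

Conservation, by the first route, means an unmoved peak. Here, added subunits pull one way, while tighter packing or dissociation pulls the other. Should they balance, we would undercount the assemblies and miss the very variation we came to find.

So send the samples. A hexamer can run just like the crystallographic tetramer, and 97% identity leaves room for the single cysteine that can make the difference. Mark the cysteines in all six sequences, and run gels with and without reductant. Measure each protein at 0.5, 5 and 25 µM in volatile buffer, repeating with DTT wherever chains are linked. Confirm by mass photometry, and compare strains only at matched concentration and redox state.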